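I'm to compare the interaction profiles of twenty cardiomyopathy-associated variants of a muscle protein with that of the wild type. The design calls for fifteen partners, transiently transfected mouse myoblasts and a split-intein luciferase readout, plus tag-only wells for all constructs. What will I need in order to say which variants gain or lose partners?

A quick division by the tag-only product could make poorly expressed variants look like better binders. In transiently transfected HEK 293T cells, background only roughly quintuples per tenfold step in that product, and myoblasts probably behave similarly. I need dozens of unlikely pairings in the same run, stretching from my dimmest controls to my brightest. I'll regress their log signal on log(bait control × prey control), which also shows whether my slope falls below one. Each test pair gets its log signal minus the regression's prediction, and I'll compare variants with wild type on that value.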